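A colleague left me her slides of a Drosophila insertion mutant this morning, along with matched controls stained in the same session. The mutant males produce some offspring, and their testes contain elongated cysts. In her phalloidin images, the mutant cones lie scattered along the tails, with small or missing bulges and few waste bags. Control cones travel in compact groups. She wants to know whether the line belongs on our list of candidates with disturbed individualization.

Could this stain mislead me here? It does so when someone takes orderly cones, large bulges and offspring as proof that all is well. Cones can move without wrapping the spermatids, and the good cysts keep the male fertile. A line like that needs electron microscopy before anyone calls it normal.

But her mutant's cones are scattered, and its bulges are small or absent. The disturbance is already visible, so there is no reassuring picture for a failure to hide behind. The controls from the same session look right, which argues against a preparation problem. The offspring are no contradiction either, since a few successful cysts can provide sperm.

I will score the slides in the usual way. With the labels covered, I will count compact and scattered cone groups, bulges and waste bags, then compare genotypes using each male as a replicate. This decision needs no sectioning. The line goes on the candidate list with those counts attached, and whether the gene acts directly or at an earlier stage remains a separate question.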